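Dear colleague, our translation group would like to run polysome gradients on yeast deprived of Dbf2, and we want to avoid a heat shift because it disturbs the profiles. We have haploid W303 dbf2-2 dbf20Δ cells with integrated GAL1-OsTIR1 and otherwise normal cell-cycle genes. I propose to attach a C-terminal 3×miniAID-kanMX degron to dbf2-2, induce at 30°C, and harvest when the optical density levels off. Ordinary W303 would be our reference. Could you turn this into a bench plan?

Please add one construction step before the tagging. In W303 dbf2-2 dbf20Δ, a C-terminal miniAID tag is lethal even without galactose or auxin, and a single repeat is no rescue. The main reason is that the cells release too little Cdc14, the phosphatase that must leave the nucleolus for mitosis to end. The tag probably interferes with the mutant kinase's activity, though it could be reducing the amount of protein. The same remedy applies in either case.

1. Bring the dominant allele CDC14-TAB6-1 into your strain. It relaxes the nucleolar tethering of Cdc14, so tagged cells grow efficiently, yet the three-repeat strain still ceases to proliferate on induction. Freeze this untagged intermediate.

2. Transform the intermediate with your 3×miniAID-kanMX cassette and select on G418 at 25°C. Verify the tagged dbf2-2 and CDC14-TAB6-1 by sequencing.

3. Prepare glucose plates and plates with 2% raffinose plus 1% galactose, each with and without 0.1–0.25 mM indoleacetic acid. Spot the candidates and the intermediate at 30°C. Accept a candidate if galactose plus auxin is the only condition that stops it and the intermediate grows there.

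4. Run a pilot induction in liquid medium and blot for the tagged kinase at intervals. Choose your harvest time from its disappearance. A flat optical density does not show that removal is complete.

5. Replace ordinary W303 with the intermediate as your reference, and give it the same galactose and auxin. Include the tagged strain without auxin as well. Every control must contain CDC14-TAB6-1, or you could credit Dbf2 loss with an effect of deregulated Cdc14.

6. Save a few cells from each harvest to score budding. Induced cells can still complete mitotic exit and rebud, so describe your gradients as coming from a depleted population of mixed stages.

Start the CDC14-TAB6-1 construction now, and hold the degron cassette until that strain is confirmed.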